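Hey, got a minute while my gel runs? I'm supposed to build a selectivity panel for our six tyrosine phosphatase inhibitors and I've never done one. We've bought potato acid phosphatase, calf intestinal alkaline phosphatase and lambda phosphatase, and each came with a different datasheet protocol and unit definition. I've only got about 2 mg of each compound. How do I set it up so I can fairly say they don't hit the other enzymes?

Run each enzyme in a buffer it likes, with the same substrate at its own Km, and compare IC50s with your target measured alongside. That puts competitive inhibitors on an equal footing. Use the datasheet units only to guess a starting dilution.

I'd use pNPP in 100 µL reactions, starting with these buffers:

- For potato acid phosphatase, use 100 mM sodium acetate, pH 5.
- For alkaline phosphatase, use 50 mM Tris, pH 9, with 1 mM MgCl2 and no EDTA.
- For lambda, use 50 mM HEPES, pH 7.5, with 100 mM NaCl, 2 mM DTT and 1 mM freshly added MnCl2.

Keep phosphate out, include 0.01% Triton X-100 to discourage compound aggregation, and match temperature and DMSO (1%) throughout. First find an enzyme dilution that stays linear for 20 minutes with under 10% substrate consumed, then measure Km with eight pNPP concentrations. Stop the acid reaction with NaOH and read at 405 nm. Read the other two continuously, especially lambda, since manganese precipitates in alkali.

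Your 2 mg is plenty. At a molecular weight of 400 it makes 500 µL of 10 mM DMSO stock, and a well at 100 µM takes just 1 µL. Freeze it in aliquots.

Test at 10 and 100 µM in triplicate on two days, preincubating for 15 minutes. Include DMSO controls, compound blanks without enzyme, and orthovanadate as a positive control for all three. Check for cloudiness, because a precipitated compound looks beautifully selective. Anything inhibiting by more than about 30% gets a ten-point, threefold dilution curve. If the compounds are strongly coloured, try the fluorescent substrate DiFMUP, remeasuring Km.

Report inactive compounds as "IC50 above 100 µM", which means over 100-fold selectivity if your target IC50 is 1 µM. The claim only covers these enzymes, and all three are unrelated to tyrosine phosphatases, so add a close relative or two, such as TCPTP if your target is PTP1B.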